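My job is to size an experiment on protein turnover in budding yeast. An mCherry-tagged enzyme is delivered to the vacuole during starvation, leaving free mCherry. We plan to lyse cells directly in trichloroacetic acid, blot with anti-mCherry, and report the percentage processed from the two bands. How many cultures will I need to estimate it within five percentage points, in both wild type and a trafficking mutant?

Proteolysis during extraction is what everyone asks about in yeast, but immediate acid treatment takes care of that. What bothers me is that the percentage treats a small remnant and a large intact protein as interchangeable units of signal. When a method responds unequally to the two terms of a ratio, the resulting error is systematic. More samples narrow the interval without moving it towards the truth.

My remnant is free mCherry, which can be severely under-detected relative to mCherry–YFP fusions, possibly at transfer. I don't know that this carries over to our enzyme and extracts. If it does, I could report a tight estimate of slight processing in a mutant that actually processes half its protein.

I'll therefore treat the band ratio as a possible large underestimate, and test it before counting cultures. Blotting for the other half won't give me a second product, because the vacuole destroys it. Instead I'll load equal molar amounts of purified free mCherry and fusion, matched by chromophore absorbance and added to untagged yeast extract. Their signal ratio, free over fusion, gives k, and the corrected fraction is P/(P + kU), where P is product and U is intact fusion. In-gel fluorescence of unheated, acid-free extracts made with protease inhibitors should provide a check without transfer. Then I'll use the scatter of corrected pilot values to choose the number of cultures.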